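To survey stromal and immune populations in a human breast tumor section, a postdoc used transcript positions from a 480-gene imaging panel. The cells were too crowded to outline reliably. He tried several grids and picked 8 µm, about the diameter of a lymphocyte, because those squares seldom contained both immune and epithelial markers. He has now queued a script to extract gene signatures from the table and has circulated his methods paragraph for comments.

Marker purity is a poor reason to choose this grid, because an almost empty square looks pure automatically. A signature requires enough transcripts for several genes to rise and fall together. At 8 µm, a macrophage's markers may each become a separate component. Independent component analysis can disentangle macrophages from adjacent tumor cells, so he can afford mixed squares.

I would replace the purity criterion with a count of contributing genes. Prepare grids of 10, 20, 30, 40, 60 and 90 µm, keeping squares with at least five transcripts. Use sctransform, fit about 100 FastICA components on all genes, and retain those with kurtosis over 3. A gene contributes when its loading is three or more standard deviations from that component's mean.

Graph the fractions of components with a lone contributor and with no more than three. Find where they climb steeply as the squares shrink, and work safely above that width while keeping tumor nests distinct from stroma. Try 40 µm first, although the limit probably varies with tissue and panel. Finally, confirm that scattered immune types each appear with several matching markers.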